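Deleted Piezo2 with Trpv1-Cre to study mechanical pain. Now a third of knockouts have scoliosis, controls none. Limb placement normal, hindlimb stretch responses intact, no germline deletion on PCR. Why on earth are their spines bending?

My best bet is that your Cre also removes Piezo2 from proprioceptors serving the back. A subset of these expresses Trpv1 before birth, so the deletion is permanent even after Trpv1 switches off, while limb proprioceptors are largely spared. Deleting Piezo2 in proprioceptors is known to cause scoliosis in mice. Your limb tests don't sample back muscles, so patchy loss there could go unnoticed and explain why only a third bend. Whether this subset alone is enough to bend a spine is still uncertain.

The quickest check is in Trpv1-Cre reporter tissue. Compare T6 to T9 and L3 to L4 ganglia separately for overlap with Pvalb and Runx3, since back proprioceptors are common at thoracic levels but scarce at lumbar ones. Look for labelled spiral endings in erector spinae spindles against a leg muscle, using VGLUT1 to identify them. In the cord, expect labelled VGLUT1 boutons on ChAT-positive neurons of the median motor column, which supplies the back, and few in the lateral column, which supplies the limbs.

Then compare Piezo2 loss in thoracic proprioceptors of bent knockouts, straight knockouts and controls, three or four of each. Use a BaseScope probe against the floxed exons, because a standard probe may detect the remaining transcript and reporters can recombine more readily than your allele. Greater loss in bent mice would be strong support.

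If those neurons retain Piezo2, the next candidate is its loss in other Trpv1-lineage afferents supplying vertebrae, ligaments and muscle, which might affect posture or bone growth. That is less established, but curvature in a Nav1.8-Cre cross would support it. Less likely are recombination in spinal tissues, which you can look for in the same reporter sections, and an effect of the Cre line or its background. If your controls are all Cre-negative, examine some Cre-only mice too.

Meanwhile, X-ray both genotypes blind in a standard position at about four, eight and twelve weeks, since straight-looking knockouts may have mild curves. Malformed vertebrae from the outset would point to skeletal development, whereas progressive bending of normal vertebrae fits a sensory cause.

For the pain study, analyse bent and straight mice separately, because posture can alter withdrawal thresholds. The cleanest fallback is deletion after skeletal maturity, using an inducible nociceptor driver or intrathecal AAV-Cre with its targeting verified.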